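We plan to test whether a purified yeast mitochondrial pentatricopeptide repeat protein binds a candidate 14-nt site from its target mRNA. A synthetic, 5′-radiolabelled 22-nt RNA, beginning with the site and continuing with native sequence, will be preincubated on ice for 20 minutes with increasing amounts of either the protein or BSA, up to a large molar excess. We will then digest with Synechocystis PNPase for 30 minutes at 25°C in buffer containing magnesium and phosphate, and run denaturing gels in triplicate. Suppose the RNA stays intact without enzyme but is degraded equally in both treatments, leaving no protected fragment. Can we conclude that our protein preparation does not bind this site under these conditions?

To get from no protected fragment to no binding, I need the nuclease to work, a protected product to be visible, and bound protein to stop the nuclease for the whole digestion. Degradation only when enzyme is added supports the first and argues against a contaminating RNase. PNPase moves from 3′ to 5′, so a block at the site should leave a labelled product of roughly 14 to 22 nt, easily seen on a suitable gel. The eight-nucleotide tail might be too short for PNPase to engage beside a bound protein, but then I would see full-length protection, so that cannot explain the result.

The weak step is assuming that binding must protect. Suppose the protein binds specifically, with a dissociation constant of 10 nM and an association rate of a million per molar per second. These illustrative values give a complex lifetime of 100 seconds. Nearly all the RNA could be bound at any instant, yet each molecule would be released many times in 30 minutes. A processive PNPase already waiting on the tail could advance at the first release, and removing a few nucleotides of the site would prevent rebinding. Excess protein would not lengthen the lifetime of the complex, nor would preincubation on ice once the sample reaches 25°C. I would get exactly the BSA pattern, in all three replicates, from a good binder.

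Some plant PPR proteins do block exonucleases, which makes the assay reasonable, but nothing here shows that this protein is such a barrier. It could act in translation, for example, without ever needing to withstand a nuclease.

So I would conclude only that the preparation does not protect this RNA from PNPase under these conditions, because the risk of missing real binding is substantial. To decide about binding, I would titrate the same preparation against the same RNA by filter binding, in the digestion buffer at 25°C without PNPase, with a site-mutated RNA for specificity.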